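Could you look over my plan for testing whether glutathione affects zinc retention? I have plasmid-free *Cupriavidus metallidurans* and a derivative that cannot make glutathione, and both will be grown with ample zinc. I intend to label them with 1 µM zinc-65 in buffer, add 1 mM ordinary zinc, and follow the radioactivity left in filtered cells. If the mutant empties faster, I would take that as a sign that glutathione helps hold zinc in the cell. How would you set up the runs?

Change the chase to 0.1 mM. In your zinc-replete parent strain in buffer, 1 mM gives an initial net loss of tracer about 40% slower than 0.1 mM does, probably because it overloads the cells. You want to measure retention, and the stronger chase would itself make the parent look more retentive.

I would proceed as follows.

1. Grow and prepare both strains in the same way, then pulse them with 1 µM zinc-65 for 20 minutes.
2. Take a starting sample, add unlabeled zinc to 0.1 mM, and filter samples over a 20-minute chase, including early ones for the initial slope.
3. For the mutant, split the loaded batch just before the chase and give the second half your original 1 mM. Both doses greatly exceed the tracer, and the pair shows how this strain responds to the dose.
4. Divide each sample's counts by the starting counts for its batch, and plot the fraction retained against time.
5. Compare the mutant's two curves. Consistently higher retention at 1 mM is a reason to try the lower dose first in that strain as well.
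6. Compare mutant with parent at 0.1 mM, using their initial rates and full time courses.

You may wonder whether this is sure to give a clean answer. You can rely on 0.1 mM being the better of these two doses for the parent. The fix is only partial, however, since even 0.1 mM roughly doubles that strain's cell-associated zinc in growth medium and is not expected to stop tracer uptake. For the glutathione mutant, the lower dose is a starting point worth trying, which is why step 3 is there.

Go ahead at 0.1 mM, and describe any difference between the strains as a difference in net zinc retention at that concentration.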